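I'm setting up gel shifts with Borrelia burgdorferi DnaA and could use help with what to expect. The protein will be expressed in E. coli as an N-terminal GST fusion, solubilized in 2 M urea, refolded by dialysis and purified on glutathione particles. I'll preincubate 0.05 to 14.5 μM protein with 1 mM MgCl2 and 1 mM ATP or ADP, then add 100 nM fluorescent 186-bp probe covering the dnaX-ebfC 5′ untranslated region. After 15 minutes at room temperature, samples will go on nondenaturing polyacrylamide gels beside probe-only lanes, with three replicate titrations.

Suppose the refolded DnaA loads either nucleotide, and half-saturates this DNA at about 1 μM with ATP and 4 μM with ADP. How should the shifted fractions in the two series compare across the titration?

Let's follow one DnaA molecule. It has been through urea, dialysis and purification, and we are given that it emerges able to load nucleotide and bind DNA. It now meets 1 mM ATP or ADP, about a seventyfold excess even at the top of the titration. ATP takes up much of the magnesium, but that supplies the MgATP the protein uses and leaves roughly 0.2 mM free.

Then the probe arrives and our molecule waits for 15 minutes. Could it hydrolyse its ATP and become the ADP form? To merge the curves, most molecules would have to convert and stay converted. DnaA's intrinsic hydrolysis is generally slow, especially at room temperature, and we have supplied no machinery to stimulate it. Any molecule that releases ADP will almost certainly pick up ATP. We might lose a little contrast, but the two states should remain distinct.

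Next it enters the gel and leaves the free nucleotide behind. Some complexes could dissociate, lowering the shifted fractions. However, DnaA generally holds nucleotide tightly, the gel favours rebinding of caged partners, and free probe separates early in the run. We have no particular reason to expect the large, selective loss of ATP complexes needed to hide a fourfold difference.

So we expect the ATP series to shift at about fourfold lower protein concentration. With the 100 nM probe well below both midpoints, simple binding curves give us rough ATP and ADP shifted fractions of 5% and 1% at 0.05 μM, 50% and 20% at 1 μM, 80% and 50% at 4 μM, and 94% and 78% at 14.5 μM. Cooperative assembly would steepen the curves and may produce several bands, which we should sum as bound probe. The gap will be clearest between 1 and 4 μM and narrow at both ends, so your titration covers the right range.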